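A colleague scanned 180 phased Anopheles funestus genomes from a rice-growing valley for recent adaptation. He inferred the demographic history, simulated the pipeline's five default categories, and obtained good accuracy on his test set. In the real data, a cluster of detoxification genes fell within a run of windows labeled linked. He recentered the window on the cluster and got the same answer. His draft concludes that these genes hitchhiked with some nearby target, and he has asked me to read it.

The conclusion is premature, because all the default sweeps run to fixation. A model trained that way assigns most partial hard sweeps to a linked class and very few to the soft class. An allele partway through its rise sits on one long, common haplotype among diverse ones, which plausibly looks like the flank of a completed sweep. Recentering cannot cure that resemblance, and his test set contained no cases that could expose it.

My essential request is that he add partial hard and partial soft sweeps, each with its own linked class. That should recover roughly three quarters of partial hard sweeps while costing the existing five classes little.

He can keep his demographic model and begin with about 2,000 replicates for each of the nine classes. Each replicate needs 11 subwindows, with selection in the central one for sweep classes and a randomly chosen flanking one for linked classes. Partial sweeps should end at frequencies drawn uniformly from 0.20 to 0.99, and soft sweeps should begin at no more than 0.20. The simulations should carry his real missing-site masks and estimated mispolarization rate.

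For features, he should combine diversity, frequency-spectrum and linkage measures with summaries of iHS and SAFE, which his phasing permits. He should not substitute an iHS scan, since those summaries localize poorly by themselves. He should then normalize each statistic across subwindows, group related rows together, and train a convolutional network.

Not every group sees the same behavior, so I would like held-out confusion matrices for both models, with sweep types and positions unpooled. Some partial hard sweeps will still be confused with adjacent windows, and only about half of partial soft sweeps may be labeled correctly. If the cluster becomes a partial-sweep call, he should also consider introgression and balancing selection. For now, the draft cannot exclude direct selection on these genes.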